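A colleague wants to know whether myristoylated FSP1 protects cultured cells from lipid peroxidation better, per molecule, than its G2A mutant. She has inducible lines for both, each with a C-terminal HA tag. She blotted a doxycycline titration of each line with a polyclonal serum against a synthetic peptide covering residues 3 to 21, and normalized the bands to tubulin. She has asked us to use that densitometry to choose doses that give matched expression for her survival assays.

The doses should not be chosen from these blots yet. A serum raised against an unmodified N-terminal peptide can almost entirely miss the myristoylated protein, even after denaturation and even though the peptide omits Gly2. Her wild-type bands may show only a small unmodified pool. Matching them to G2A would then put far more wild-type protein in the cells and exaggerate its protection per molecule.

She should rerun the titrations with anti-HA, keep the signals in the linear range, and select doses that give equal HA signal relative to tubulin. The tag is far from the lipid and should report both forms.

This behavior is known from just one serum, so hers may be sound. To find out, she can confirm wild-type modification with tritiated myristate and probe serial dilutions of both lysates with both antibodies. If the serum-to-HA ratio is much lower for wild type than for G2A, the original densitometry undercounted it and should be left out of the survival analysis.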